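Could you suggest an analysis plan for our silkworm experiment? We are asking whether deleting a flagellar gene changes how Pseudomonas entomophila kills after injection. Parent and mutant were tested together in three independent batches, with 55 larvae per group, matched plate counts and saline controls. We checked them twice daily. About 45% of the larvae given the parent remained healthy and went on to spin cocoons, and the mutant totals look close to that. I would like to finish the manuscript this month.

A standard survival comparison will serve you well. Similar totals can mislead when an inoculum kills every host, because even a partly disabled bacterium may be more than the animal can handle. That calls for retesting just below the fully lethal dose. Nearly half of your parent-infected larvae reached spinning, so that concern does not apply, and you should keep your present dose.

Start by confirming that the saline controls stayed healthy. Record each larva's time of death, censoring survivors at a common final observation time. Plot the batches separately to check their agreement, then compare mutant and parent with a log-rank test stratified by batch. Present both how quickly larvae died and what proportion survived, with confidence intervals, since close totals can accompany different timing.

If the strains are indistinguishable, state that the deletion had no detectable effect under these injection conditions. If they differ consistently, complementation would help tie the difference to the gene. Neither outcome settles whether flagella matter when silkworms swallow the bacteria.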